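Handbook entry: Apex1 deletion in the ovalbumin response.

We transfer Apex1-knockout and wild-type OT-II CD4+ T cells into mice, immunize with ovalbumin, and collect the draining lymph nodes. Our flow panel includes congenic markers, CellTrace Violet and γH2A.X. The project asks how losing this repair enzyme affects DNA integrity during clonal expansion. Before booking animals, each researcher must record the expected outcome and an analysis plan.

Record the prediction that wild-type cells will have more γH2A.X than knockouts, although the knockouts will have more abasic sites and more apoptosis. Reasoning that less repair gives more staining fails because this marker reports replication and repair signaling, which is already intense in healthy expanding T cells.

1. Ask whether the enzyme makes or resolves breaks, and whether the mutant will keep dividing. Apex1 cuts the backbone at abasic sites, so deleting it plausibly removes a source of signal. Knockouts also cycle poorly.
2. Stain naive and two-day-activated wild-type cells. Nearly all the activated cells should be positive and several times brighter, which shows how high the healthy baseline sits.
3. Co-transfer equal numbers of dye-labeled, congenically distinct cells, and harvest between days five and nine. Divide knockout intensity by wild-type intensity within each mouse to control for host differences. Expect a ratio below one.
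4. Recalculate within matched division and DNA-content gates. A gap that closes points to reduced cycling, while one that remains makes reduced repair signaling more plausible.
5. Sort a parallel cohort by genotype and division on day four or five, and quantify abasic sites with an aldehyde-reactive probe. This is essential because γH2A.X cannot count these lesions. The excess should be greatest after more than two divisions.
6. Stain for annexin V and cleaved caspase-3 around day five. Dim γH2A.X accompanied by many lesions and increased death means repair has failed.
7. Re-express Apex1 to test causality. Full-length and redox-dead versions should restore division and remove lesions, but an endonuclease-dead version should not.

The supporting evidence is limited to small lymph node experiments, and results elsewhere are mixed, so confirm the direction in a pilot. Spleen is an extrapolation, and the roles of lost incision, slower cycling and selective death remain unseparated.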